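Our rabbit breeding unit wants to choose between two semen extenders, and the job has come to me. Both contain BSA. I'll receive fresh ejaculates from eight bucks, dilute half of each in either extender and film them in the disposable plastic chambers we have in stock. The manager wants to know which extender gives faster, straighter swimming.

These are ejaculated cells, and only albumin is there to keep them off the chamber walls. In mice, that fails on glass, where most fresh ejaculated sperm become anchored by the head. That doesn't establish anything about rabbits or plastic, so I need to look for myself.

It matters because a permanently anchored fraction f cuts mean straight-line velocity to about (1 − f) of its free value. An extender could win merely by reducing adhesion.

I'll film fresh semen in each extender and tally motile cells as free, sometimes attached or always attached. If only about a tenth or fewer attach, I'll keep our chambers.

Otherwise, I'll try warm, clean slides and coverslips dipped in molten 0.5–1% agarose in water, drained, dried and rehydrated at 37°C. I'll compare them with uncoated chambers using a split fresh ejaculate, requiring low attachment and undiminished beating.

Then I'll record at a fixed, short delay, measure unattached tracks and report attachment for every sample. If attachment differs between extenders, I'll check whether including those tracks changes the winner.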